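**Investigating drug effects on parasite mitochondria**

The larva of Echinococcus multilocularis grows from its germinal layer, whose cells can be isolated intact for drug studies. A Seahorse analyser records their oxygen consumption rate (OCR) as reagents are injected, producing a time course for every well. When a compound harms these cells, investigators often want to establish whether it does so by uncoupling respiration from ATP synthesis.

Most people first reach for the mammalian stress test, which treats OCR remaining after rotenone plus antimycin A as non-mitochondrial. In mammalian cells, roughly a quarter remains. In germinal layer cells, virtually all of it may remain, although FCCP still accelerates respiration and depolarizes the mitochondria. Subtraction would erase real respiration and destabilize ratios. Demanding that the inhibitors abolish a response would also discard true uncouplers.

1. **Prepare the plate.** Attach about 100 µg of protein's worth of cells to each adhesive-coated well. Use Seahorse DMEM containing 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
2. **Decide whether correction is possible.** Run the inhibitors against vehicle, with mammalian cells as a stock control. If only the parasite cells fail to respond, leave out both injection and subtraction. If they fall to a clear plateau, correct as usual.
3. **Find the doses.** Test FCCP from 0.05 to 1.6 µM, expecting a maximum around 0.4–0.5 µM. Titrate candidates individually, as they may need several times more.
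4. **Run the assay.** After baseline, inject oligomycin to 1.5 µM. Then give separate wells candidate, FCCP or matched DMSO.
5. **Refer each well to itself.** Across that last injection, calculate **(OCR after − OCR before) / OCR before**, provided the earlier reading is well above cell-free background.
6. **Replicate.** Perform at least three independent experiments with both controls on every plate, and report concentrations alongside responses.
7. **Check membrane potential.** Expose cells to candidate or controls for one hour, initially at 10 µM compound. Stain with 0.1 µM TMRE for 30 minutes, wash, and measure integrated fluorescence per area in about 30 aggregates per condition.

Raised OCR with reduced fluorescence supports uncoupling, even when mitochondrial ultrastructure looks normal. Step 2 is essential because the insensitivity is unexplained and comes from one laboratory. It should not be presumed in other species, permeabilized cells or isolated mitochondria.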